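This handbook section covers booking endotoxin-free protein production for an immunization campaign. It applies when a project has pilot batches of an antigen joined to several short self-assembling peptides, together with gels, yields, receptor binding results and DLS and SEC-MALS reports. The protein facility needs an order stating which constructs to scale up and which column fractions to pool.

1. Cancel constructs only for impurity, precipitation, low yield or lost binding. Apparent monomers can be much more immunogenic than unfused antigen.
2. Order some apparent monomers and retain their monomeric fractions, unless the product or epitopes require assembly. Pooling only particles could discard the best material.
3. Favor reproducibly slower receptor dissociation or better lymph node retention at 72 hours, which may expose differences sizing misses. Require neither, because the evidence is limited.
4. Order matching unfused antigen, because only immunization at equal dose and adjuvant establishes a benefit.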